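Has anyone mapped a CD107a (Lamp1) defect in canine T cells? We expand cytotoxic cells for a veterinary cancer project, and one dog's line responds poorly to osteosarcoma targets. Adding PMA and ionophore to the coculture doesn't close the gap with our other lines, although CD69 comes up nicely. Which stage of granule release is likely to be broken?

Best answer: The usual reading is that failed drug rescue puts the fault in granule transport or fusion, but that skips adhesion. The drugs can turn on CD69 strongly while releasing only a modest share of granules. The extra release against targets still depends on integrins.

Run this line and a good one unstimulated, with drugs, with targets, and with both. Read CD107a at 90 minutes and calculate the combined response minus the drugs-only response. Losing just that difference points towards contact. A deficit with drugs alone favours secretion, as long as the good line clearly exceeds background.

Next, label T cells and targets different colours, mix 1:1, spin at 100 × g, incubate, and fix in 2% paraformaldehyde. Divide double-positive events by total T cell events. Follow up any sign of poor contact with ICAM-1 adhesion and DNA tension probe assays before pursuing granules.

This reasoning rests largely on mouse cultures, and not every lab finds the same thing. Check it in your good line with an LFA-1 blocker validated for dogs.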